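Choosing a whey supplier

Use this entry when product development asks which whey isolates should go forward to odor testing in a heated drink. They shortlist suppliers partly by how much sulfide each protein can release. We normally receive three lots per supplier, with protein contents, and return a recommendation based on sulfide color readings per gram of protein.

1. Omit ascorbate from the release mixture. A reductant seems helpful, but alkali is sufficient, and ascorbate severely depresses yield in NaOH at 80 °C. Poor recovery could make an unsuitable lot look acceptable.
2. Combine 0.5 mg protein in 50 µL with 100 µL of 0.4 M trisodium phosphate. NaOH adds scatter that can blur the ranking.
3. Mix in 50 µL of 0.5 M SDS so that cooked whey stays out of the pellet.
4. Supply 15 µL of 10% zinc acetate now, because adding it after heating forfeits roughly four fifths of the signal.
5. Cap and shake at 95 °C for 45 minutes so that release levels off.
6. Pellet the zinc sulfide, wash it three times and quantify it as methylene blue at 663 nm. Process blanks and standards identically to account for background and handling losses.
7. Check each product with an albumin spike, since its other ingredients may reduce recovery.
8. Rank suppliers by alkali-labile sulfur only where differences exceed variation between lots. Retain the odor test, because this assay does not measure smell.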